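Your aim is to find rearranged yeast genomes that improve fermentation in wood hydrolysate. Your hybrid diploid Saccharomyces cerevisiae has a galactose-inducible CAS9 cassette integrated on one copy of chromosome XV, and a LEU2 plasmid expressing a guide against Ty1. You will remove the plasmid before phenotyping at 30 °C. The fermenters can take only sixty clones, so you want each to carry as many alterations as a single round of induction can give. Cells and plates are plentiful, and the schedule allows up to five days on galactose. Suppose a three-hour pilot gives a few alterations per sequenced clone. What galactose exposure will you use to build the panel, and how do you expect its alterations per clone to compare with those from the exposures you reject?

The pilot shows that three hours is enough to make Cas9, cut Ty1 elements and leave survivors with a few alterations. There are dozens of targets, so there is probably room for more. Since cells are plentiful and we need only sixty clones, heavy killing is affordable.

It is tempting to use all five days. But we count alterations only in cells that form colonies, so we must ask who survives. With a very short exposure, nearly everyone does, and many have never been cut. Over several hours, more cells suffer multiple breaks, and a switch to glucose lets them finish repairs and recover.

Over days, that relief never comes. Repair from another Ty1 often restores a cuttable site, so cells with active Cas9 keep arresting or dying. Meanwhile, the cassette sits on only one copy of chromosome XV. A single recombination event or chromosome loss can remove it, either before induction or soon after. Which of those routes supplies most survivors? Loss before induction depends on rare spontaneous events. After induction, breaks at Ty1 should make recombination and chromosome loss far more common, and they strike the other chromosomes at the same time. A typical escaper is thus probably already rearranged when it stops cutting. Further days would add little to its genome, but would not undo anything either.

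Whether that leaves it slightly above or below a pulsed clone is beyond what the pilot can tell us. Here we must rely on what has been found experimentally. Two hours, four hours and several days all give about three alterations per clone, with most cells surviving the pulses and very few surviving the days. That pattern has only modest support, and sequencing ten or so survivors of a long exposure would reveal a large exception. It gives me no reason to look for a peak at some intermediate time.

I would stay with three hours of galactose and then plate on glucose, picking across colony sizes so that slow growers are included. I expect about as many alterations per clone as from days of induction, with much less killing. I am fairly confident of that approximate equality.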